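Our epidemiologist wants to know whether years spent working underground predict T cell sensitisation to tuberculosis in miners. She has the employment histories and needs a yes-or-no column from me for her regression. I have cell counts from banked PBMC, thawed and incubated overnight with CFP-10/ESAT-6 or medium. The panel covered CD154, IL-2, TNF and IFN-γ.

Her odds ratio depends on my column. CD154 minus background could mark many unsensitised miners "yes" through non-specific expression, blurring any association. I will therefore use CD4 cells positive for any of the cytokines. "Yes" will mean reaching at least triple the medium frequency and passing a one-sided Fisher's test on the counts at a Benjamini–Hochberg false discovery rate of 1%. Experience with CD154 is limited and inconsistent across labs, so before she fits anything, I will compare both readouts in miners with known interferon-gamma release results.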